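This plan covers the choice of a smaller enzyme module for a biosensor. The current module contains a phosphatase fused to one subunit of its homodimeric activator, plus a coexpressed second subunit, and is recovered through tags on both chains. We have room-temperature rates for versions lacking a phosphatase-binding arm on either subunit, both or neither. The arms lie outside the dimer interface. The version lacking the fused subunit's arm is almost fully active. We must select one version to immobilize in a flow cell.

The natural first choice is the shortest version that retains activity. However, removing that arm may loosen the whole module, releasing subunits that pair into wild-type activators. These could sustain activity in a cuvette and then wash out of the flow cell.

Before ranking, we will run every version through size exclusion with multiangle light scattering in sensor buffer at room temperature. Only those remaining one species of the intended mass, without free dimer or larger assemblies, will be ranked by rate. An unstable version cannot justify dropping an arm, however active it appears.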